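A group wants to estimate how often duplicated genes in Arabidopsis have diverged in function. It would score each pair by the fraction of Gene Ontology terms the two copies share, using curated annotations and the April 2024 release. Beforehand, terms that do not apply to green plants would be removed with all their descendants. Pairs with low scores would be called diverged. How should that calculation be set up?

Start with the score. If two copies carry term sets A and B, their similarity is |A ∩ B| / |A ∪ B|. Deleting a shared term lowers a score that is below one, and deleting an unshared term raises a score that is above zero. Filtering can thus move a pair across the cutoff in either direction.

Arabidopsis does lose curated terms under this filter. In the April 2024 release, its root genes lose epidermal cell fate specification, a descendant of the barred epidermis development. How many pairs that touches has to be counted from your own files.

It follows that the deletion list must be examined before scoring. Generate it with and without "regulates" links, and intersect each version with curated green plant annotations. For a handful of matches, consult the sources, then transfer each annotation to a fitting plant term, retain its term if sound, or remove it if unsupported. For many valid matches, use curated plant terms, plant-only terms and their ancestors, inspecting for animal ancestors, which would also count as shared terms.

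Settle the term set, then score the pairs.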